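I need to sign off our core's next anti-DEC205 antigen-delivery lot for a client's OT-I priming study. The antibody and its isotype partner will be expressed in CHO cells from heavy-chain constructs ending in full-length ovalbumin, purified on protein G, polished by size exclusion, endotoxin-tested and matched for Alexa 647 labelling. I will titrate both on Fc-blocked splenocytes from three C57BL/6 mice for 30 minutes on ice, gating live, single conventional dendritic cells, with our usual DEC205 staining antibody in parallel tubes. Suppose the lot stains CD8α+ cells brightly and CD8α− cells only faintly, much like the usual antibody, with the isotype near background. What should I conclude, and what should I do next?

That is the pattern I should get from a working antibody, since splenic DEC205 is high on CD8α+ dendritic cells and low on most CD8α− cells. Faint staining of the latter would not worry me when the usual antibody does the same.

Could something else produce it? Fc receptor binding is unlikely with blocked cells and a quiet isotype. Ovalbumin glycans could engage lectins, but the isotype carries the same ovalbumin from the same host and should reveal that. Matched labelling makes a dye artefact improbable, the live gate removes sticky dead cells, and staining on ice suppresses differences in uptake. I would be confident that the binding is specific, and three mice are enough for so clear a contrast.

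What staining cannot tell me is whether the antigen is still attached. An antibody clipped at the fusion junction would bind protein G, take up dye and stain just as well, while delivering less SIINFEKL. Size exclusion largely answers this, because the intact fusion is about 240 kDa against 150 kDa for bare IgG. However, molecules missing only one ovalbumin could hide within the main peak. I think extensive clipping is unlikely, but it would change the client's effective dose and could leave the pair unequally loaded. Aggregates and endotoxin, which could also distort priming, are already covered by the polishing and testing.

I will conclude that the lot retains DEC205 specificity, then run a few micrograms of each final protein on a reducing gel. If both heavy chains sit near 95 kDa with little at 50 kDa, and endotoxin is within specification, I will sign off the lot as intact and binding its target. Priming itself remains for the client's experiment to measure.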